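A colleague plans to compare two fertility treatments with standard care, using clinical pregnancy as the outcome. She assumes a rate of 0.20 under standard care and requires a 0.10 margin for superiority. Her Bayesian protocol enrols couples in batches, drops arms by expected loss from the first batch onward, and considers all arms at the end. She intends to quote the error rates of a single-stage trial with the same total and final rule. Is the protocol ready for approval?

The single-stage calculation should stay, but it cannot support the stated false positive rate. In a simulated Bayesian design with these arms, rates and margin, expected-loss dropping increases familywise type I error although the total and final rule are identical. Even waiting until about a third of enrolment leaves error roughly half as high again, so a look after one batch deserves particular attention.

Once she has confirmed single-stage type I error below 5% and type II error below 20%, she should generate at least 5,000 trials with pregnancy rates of 0.20 throughout and her actual dropping rule running. The proportion favouring either treatment is the figure to quote. If it is below 5%, her schedule can stand. Otherwise she should extend the first stage batch by batch, without raising the total, until it is. She should then recheck power. If she wants early stopping, a reasonable next move is to tune its threshold and validate on fresh runs.

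I recommend returning the protocol for these simulations before approval.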